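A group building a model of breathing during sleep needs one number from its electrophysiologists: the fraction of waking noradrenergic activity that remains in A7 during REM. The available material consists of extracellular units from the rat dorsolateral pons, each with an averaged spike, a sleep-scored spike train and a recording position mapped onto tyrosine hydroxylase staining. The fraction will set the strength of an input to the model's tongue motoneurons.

An extracellular spike arises from membrane currents that produce a main peak, a return through baseline and a trough. With the peak upward, let D2 run from onset to that crossing, and D3 from onset to the trough.

Ordinary spikes behave like one shape stretched by a factor s. Thus D2 = sa and D3 ≈ 1.5sa, where a is the unstretched first phase. Noradrenergic-type spikes have a similar first phase but an extra delay d, giving D3 ≈ 1.5sa + d.

Width alone confuses large s with added d, and the delay need not produce a notch. Division isolates it:

D3/D2 ≈ 1.5 + d/D2.

Ordinary spikes therefore stay near 1.5 however slow they are. Using identically filtered waveforms, select ratios above about 1.7, then retain cells located among stained neurons. The threshold is provisional, so confirm a histogram gap while blind to firing, and force no split without one.

Divide these putative cells' mean REM rate by their mean waking rate. Repeat with borderline cells reassigned, because even a few REM-active intruders can greatly inflate the model's input.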